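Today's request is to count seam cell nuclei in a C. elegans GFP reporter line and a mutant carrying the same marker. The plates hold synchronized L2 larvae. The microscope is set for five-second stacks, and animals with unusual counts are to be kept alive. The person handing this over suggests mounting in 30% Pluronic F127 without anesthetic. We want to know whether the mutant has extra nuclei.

When does that gel fail to hold a worm? The trouble comes with adults, which crawl through it at roughly 120 µm per five seconds and keep moving under light pressure. They have to be flattened to about half their diameter with 30 µm spacers before friction holds them. These animals are L2s, and larvae stay still in the gel alone. The suggested mount is right, and I will use it without beads.

I will dissolve the F127 at 30% w/v in cold water and keep it at 4°C. About ten larvae go into 10 µL of buffer on a slide, with cold solution around the drop and on the coverslip. I will lower the coverslip within two minutes, flatten the gel only gently, and let it set at room temperature.

Experience with this gel differs among labs, so a brief time-lapse of the first slide will serve as my check. Then I will collect stacks and count as planned, aiming for ten minutes or less per slide. Any larvae worth keeping can be released with buffer and pipetted onto plates.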